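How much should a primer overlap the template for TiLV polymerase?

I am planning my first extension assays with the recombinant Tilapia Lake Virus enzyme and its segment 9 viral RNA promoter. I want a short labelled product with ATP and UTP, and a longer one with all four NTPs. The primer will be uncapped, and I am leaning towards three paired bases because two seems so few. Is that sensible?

Use two, so that the primer ends in a pair of Cs. That primer gives product in both your mixes, though you should expect some read-through and, with all four NTPs, two long bands whose identity is unsettled. Adding the third match, an A, weakens the band with ATP and UTP and leaves nothing detectable once CTP is there. This has been seen repeatedly, but with just one primer pair and no band measurements. You can verify it by running both primers in both mixes and comparing all the extended product, as you should with any untried polymerase.

Why would an extra correct base hurt? Most likely the longer primer seats badly and loses out to CTP. Structures show the first two template bases at positions −1 and +1, with the third held in a separate pocket, and CTP binding at +1. Those positions are known, but the competition is an inference. The choice doesn't depend on it, so order the two-match primer.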